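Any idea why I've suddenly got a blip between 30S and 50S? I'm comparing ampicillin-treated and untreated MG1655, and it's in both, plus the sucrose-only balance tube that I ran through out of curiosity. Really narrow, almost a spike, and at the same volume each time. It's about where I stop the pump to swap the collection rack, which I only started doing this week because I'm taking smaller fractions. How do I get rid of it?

That's almost certainly the pump stop. Stopping and restarting disturbs the pressure and sucrose in the flow cell, which the detector reads as a spike. It appears in the sucrose-only tube, so it isn't coming from your cells or the ampicillin.

1. Keep the pump running for the whole gradient. Have the second rack labelled and ready, and slide it in between drops, or collect into a 96-well deep-well plate so there's nothing to swap.
2. If the changeover is too rushed, lower the flow rate for the entire run and use that rate for every sample.
3. If you have to stop, move the pause somewhere you aren't measuring, such as before the 30S peak, and mark it on the trace.
4. Confirm the fix by running one sucrose-only tube without stopping. In the unlikely event that the spike survives, flush the flow cell with warm water and check the fittings for trapped air.

This week's gradients are still usable. Exclude the spike from your integration by interpolating across it the same way in every trace, and keep the raw files. I wouldn't subtract the blank to remove it, because the size of the spike will vary from one stop to the next.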